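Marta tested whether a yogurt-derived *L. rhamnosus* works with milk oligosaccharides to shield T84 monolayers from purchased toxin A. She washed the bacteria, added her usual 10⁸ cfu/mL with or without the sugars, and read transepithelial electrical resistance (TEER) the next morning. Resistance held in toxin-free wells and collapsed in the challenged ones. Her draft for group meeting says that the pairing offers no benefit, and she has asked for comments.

Calling the pairing ineffective would mistake failure at one heavy dose for failure at every dose. Above 10⁷ cfu/mL, synergy can be lost even though a thousandfold smaller inoculum than Marta's might protect. Her intact toxin-free wells do not exclude this, because overdosing may become visible only during challenge.

She should rerun with 10⁵ cfu/mL as her first guess, bracketed tenfold from 10³ through 10⁸, with and without oligosaccharides. The sugars alone should give below 10% protection. Treatments should contact the cells two hours ahead of a toxin dose that leaves about a fifth of baseline TEER.

Taking R as final/baseline TEER, she can score protection as 100 × (R_test − R_toxin)/(R_reference − R_toxin), against challenged wells containing 20% MRS broth as the reference. She should then independently retest the inoculum that most exceeds additivity, extending the series if necessary. Acidification to about pH 5 is compatible with protection and needs no correction.

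Little is known about how the optimum varies between strains. Hers may still fail, but that verdict needs the whole curve.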